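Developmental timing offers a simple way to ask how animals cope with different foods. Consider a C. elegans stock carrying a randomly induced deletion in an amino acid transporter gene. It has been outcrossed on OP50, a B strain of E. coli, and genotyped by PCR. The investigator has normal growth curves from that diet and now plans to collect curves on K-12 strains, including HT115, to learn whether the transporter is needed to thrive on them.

A new food tests every mutation in a stock, including those nobody has genotyped. RB2355, for example, carries a background copper-importer mutation that barely affects growth on OP50 but roughly doubles development time on HT115, with no RNAi involved. Comparing one mutant with wild type therefore cannot assign a dietary effect to the named gene.

Obtain a comparable null made independently, preferably by CRISPR in the laboratory's wild type. Grow it alongside wild type and several homozygous outcrossed lines on OP50, pure HT115 and each other test food. Always begin with bleached eggs, since a lawn containing only 1% OP50 can conceal the defect. Record time to mid-L4 for three replicates of more than 50 animals, observing for at least five days.

Retain lines that agree with the independent null. A delay confined to the original stock and its descendants suggests another lesion, possibly a linked one. A delay shared by both alleles and rescued by the transporter gene belongs to the transporter. How often stocks hide such lesions is unknown, so each needs its own check.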